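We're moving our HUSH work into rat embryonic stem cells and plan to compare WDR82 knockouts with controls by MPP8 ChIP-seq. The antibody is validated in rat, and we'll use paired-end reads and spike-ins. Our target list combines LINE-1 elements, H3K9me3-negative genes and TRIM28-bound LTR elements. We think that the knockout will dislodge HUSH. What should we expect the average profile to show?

A change of species raises doubts about the antibody, but yours is already validated. I'd look harder at using one component to track a whole assembly. Whenever a marker has additional carriers, their behaviour gets assigned to the one you intended. Beads used to purify astrocytes, for instance, also capture myelin-lineage cells, probably through a shared antigen, and their RNA can pass as astrocytic.

Your additional carrier would be TRIM28 complexes. In mouse stem cells lacking WDR82, MPP8 falls at LINE-1s and H3K9me3-negative targets but climbs at TRIM28-bound sites. If rat behaves likewise, which needs testing, your average could be flat or even higher, and you would discard a correct hypothesis.

MPP8 can occupy a real HUSH target without HUSH, so profile the defining subunit, TASOR, in both genotypes, ideally through an endogenous tag. Calculate log2(knockout/control) for each protein, separating sites by TRIM28 occupancy and keeping LINE-1s apart from LTRs. Where TASOR falls and MPP8 rises, report loss of HUSH with increased independent MPP8 binding.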